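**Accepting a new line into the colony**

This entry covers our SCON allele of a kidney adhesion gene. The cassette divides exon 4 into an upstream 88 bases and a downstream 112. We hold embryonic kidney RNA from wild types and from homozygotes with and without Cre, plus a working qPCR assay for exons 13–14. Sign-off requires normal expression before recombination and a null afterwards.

Add a qPCR spanning exons 4–5 before signing off. The cassette's donor can jump to exon 5, dropping those 112 bases, while exons 13–14 still amplify. Laboratories report differing outcomes and no general rate is known, so check each line.

1. Confirm that joining the first 88 bases to exon 5 creates an early stop. Losing 112 shifts the frame, whereas an in-frame loss might spare function.
2. Report both junctions as 100 × 2^(−ΔΔCt) percent of wild type. This is the key comparison, since an affected allele loses some 4–5 signal without Cre and nearly all with it.
3. Run RT-PCR from exon 3 to exons 5, 6 and 7, because one pair can miss an isoform. Skipping subtracts 112 bases, while retention adds 189 before Cre or 55 afterwards.
4. Sequence weak bands too, because a correct main band only shows that some message is normal.
5. Seek rare retention with cassette and exon 5 primers. Include a synthetic template and reactions without reverse transcriptase to expose false results.
6. Phenotype both wild-type and Cre-negative controls, since the unrecombined allele may be weakened. Confirm the null by protein where possible, since frameshifted RNA can linger.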